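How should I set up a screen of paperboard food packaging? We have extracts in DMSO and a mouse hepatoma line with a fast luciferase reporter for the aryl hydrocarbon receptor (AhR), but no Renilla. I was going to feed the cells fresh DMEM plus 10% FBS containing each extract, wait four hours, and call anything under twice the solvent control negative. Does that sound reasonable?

You risk false negatives, because your solvent control may already be strongly induced. In human liver carcinoma reporters, even light-shielded DMEM can give hundreds of times the signal of PBS. Adding FBS lowers it erratically, sometimes partly and sometimes almost completely.

That evidence is limited and your mouse line may differ, so test it first. On several days, expose cells to solvent alone in your medium, in calcium- and magnesium-free PBS, and in pure adult human serum, each with and without 10 µM CH-223191, an AhR antagonist. You want a low, steady reading that the antagonist hardly changes.

If PBS passes, rinse the cells and dose in it for four hours at 37°C. Hold DMSO at 0.1%, use triplicates, and include a positive control and antagonist wells. Look for detachment before lysis and measure viability on a sister plate. Fold induction is extract luminescence over mean solvent luminescence in the same fluid.

Retest important samples in human serum, since the most active board in one fluid may trail in the other. Verify positives by Cyp1a1 mRNA.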